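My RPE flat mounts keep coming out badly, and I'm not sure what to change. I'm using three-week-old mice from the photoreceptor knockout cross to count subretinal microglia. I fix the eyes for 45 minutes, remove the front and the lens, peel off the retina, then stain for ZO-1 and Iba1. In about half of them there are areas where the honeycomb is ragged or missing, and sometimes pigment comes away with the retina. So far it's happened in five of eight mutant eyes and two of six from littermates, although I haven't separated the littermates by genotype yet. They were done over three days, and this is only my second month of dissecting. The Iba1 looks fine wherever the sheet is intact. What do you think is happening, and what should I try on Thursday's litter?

Most likely you're tearing the RPE as you peel, since pigment comes away and littermates are affected too. Five of eight versus two of six is too few to implicate genotype.

On Thursday, I'd work through these in order:

1. Reduce traction. Cut four radial slits, keep the cup submerged, snip the retina free at the optic nerve, and ease it off while holding only sclera.
2. Test fixation, which can make retina stick to RPE. Process one eye per mouse as usual. Open the other unfixed, soak it for 20 minutes in calcium- and magnesium-free PBS, remove the retina, then fix in 4% PFA for 45 minutes.
3. Check for fragile mutant RPE. Genotype everyone, dissect blind in mixed order, and compare your earlier failures by day.

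Adding phalloidin and DAPI is the quickest way to tell these apart. Tears have sharp edges beside normal hexagons, whereas diseased RPE has enlarged, irregular cells, often with microglia gathered nearby. Intact phalloidin with patchy ZO-1 suggests a staining problem.

If mutants remain worse, section an unpeeled eye and check Cre with a reporter, since some photoreceptor drivers also recombine in RPE.

Count microglia per intact area at matched distances from the nerve, and stain the peeled retina too, because some leave with it.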